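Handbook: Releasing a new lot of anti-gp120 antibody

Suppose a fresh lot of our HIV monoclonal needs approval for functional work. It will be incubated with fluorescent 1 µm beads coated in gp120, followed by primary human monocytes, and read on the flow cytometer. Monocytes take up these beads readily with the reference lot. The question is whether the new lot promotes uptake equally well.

1. Keep the beads. Missing uptake is a concern with infected CEM-NKr targets, whose users should check them because labs report different outcomes. These beads already respond to specific antibody.
2. Titrate both lots on the same monocytes, so that donor differences cannot pass for lot differences.
3. Include the usual irrelevant-antibody and no-antibody wells to define background.
4. Subtract the irrelevant-antibody percentage of bead-positive monocytes from each result, leaving the specific uptake.
5. Release the new lot if its curve matches the reference within the lab's normal tolerance.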